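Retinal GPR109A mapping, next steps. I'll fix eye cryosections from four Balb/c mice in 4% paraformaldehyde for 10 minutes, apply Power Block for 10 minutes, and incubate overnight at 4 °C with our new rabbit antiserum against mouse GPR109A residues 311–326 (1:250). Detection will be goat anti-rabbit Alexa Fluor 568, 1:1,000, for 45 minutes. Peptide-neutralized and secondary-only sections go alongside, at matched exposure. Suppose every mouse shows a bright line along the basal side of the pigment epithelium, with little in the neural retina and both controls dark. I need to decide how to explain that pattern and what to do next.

Routine immunofluorescence works best in transparent tissue with little intrinsic fluorescence. Pigment epithelium often fails on both counts, since melanin can hide part of the cell and lipofuscin can mimic staining. Balb/c mice are albino, however, so melanin cannot be masking an apical signal. Autofluorescence or secondary antibody sticking to Bruch's membrane would have to be as bright as the line itself, and the dark controls at matched exposure exclude both.

The method also assumes that neighbouring structures can be resolved. Here the basal infoldings lie within roughly a micrometre of Bruch's membrane, with the choriocapillaris just beyond, so a line alone locates the antigen only approximately. Its disappearance with peptide argues against general adsorption of rabbit immunoglobulin to matrix, and the highly folded basal membrane is a natural place for a receptor to produce a bright line.

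The remaining risk is that the new antiserum recognizes a similar epitope on another protein. Peptide neutralization would abolish that binding too, so it establishes dependence on the anti-peptide antibodies without proving the target's identity. This is a real limitation with antisera against G-protein-coupled receptors. Still, it would require a cross-reacting protein concentrated at this particular surface, and nothing in the pattern positively suggests one. A basal position also suits a receptor for blood-borne niacin and β-hydroxybutyrate.

The best working explanation is that GPR109A is concentrated in the basolateral membrane of the pigment epithelium, facing the choroidal circulation, with little detectable in the neural retina. It should be described as GPR109A immunoreactivity until the line is shown to disappear in Gpr109a knockout sections, ideally albino ones, which is the most useful next step. Confocal co-staining with basolateral MCT3, apical ezrin and a basement membrane marker would refine the location, and transcript detection in the epithelium would provide antibody-independent support.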